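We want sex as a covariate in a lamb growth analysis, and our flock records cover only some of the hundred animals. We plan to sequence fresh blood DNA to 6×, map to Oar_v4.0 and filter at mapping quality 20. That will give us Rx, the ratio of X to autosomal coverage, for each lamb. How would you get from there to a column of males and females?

Most people would ask whether you have enough reads, but 6× is ample for comparing whole chromosomes.

I would pay more attention to converting a signal into a category, because the usual conversion was established on other subjects. Whenever a scale is reused that way, it predicts the response of the old subjects whether or not the new ones share it. The RNA modification m1A is an example: equally modified sites can disrupt a copying enzyme to very different degrees, possibly through folding, so one site's calibration misreads another.

Your off-the-shelf scale would be the human one, requiring females to clear 0.80. Sheep processed your way average about 0.74 for females and 0.42 for males, even with good coverage, perhaps because the assembly is incomplete. Most ewe lambs would have a missing covariate and could drop out of your model.

Take the cutoffs from your lambs instead. Plot all the values, make sure there are two modes, and locate them with two-group k-means. The upper one is XX and should sit at roughly twice the lower. Start with XX for a lower 95% confidence bound above 0.65 and XY for an upper bound below 0.50, leaving others undetermined. These limits haven't been independently validated, so confirm that they fall in your gap and agree with the records you have.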